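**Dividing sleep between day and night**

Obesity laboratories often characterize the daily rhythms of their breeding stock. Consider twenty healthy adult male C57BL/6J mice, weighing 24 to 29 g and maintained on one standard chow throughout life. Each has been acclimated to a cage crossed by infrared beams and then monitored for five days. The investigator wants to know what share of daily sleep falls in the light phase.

The choice of measurement depends on the animals. With obesity or a recent diet switch, sleep requires EEG/EMG, because beam gaps can conceal a real increase. These mice are lean and their food has never changed, so conventional scoring, which matches EEG roughly nine times in ten, is appropriate. Count each gap lasting 40 seconds or more as sleep. For each mouse, divide light-phase sleep by total sleep over the five days. Present the mean share with a confidence interval, identifying it as an estimate based on inactivity.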